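**Polyethyleneimine gives Caco-2 cells better attachment and a stronger nanocup signal than bare gold**

When following Caco-2 attachment and coverage on gold nanocup 96-well plates imaged in transmission, it is tempting to leave the gold bare and rely on serum proteins, since the sensor responds only near its surface. However, a polyethyleneimine (PEI) coat gives better attachment and a stronger plasmonic signal than bare gold, poly-L-lysine or collagen IV, with each coating applied at 100 µg/mL. The attachment advantage lasts at least 48 hours. Seeding lightly to leave room for growth also costs signal: 5,000–10,000 cells per well give sparse signals, whereas 20,000 give a stronger, stable one.

The stronger signal on PEI likely reflects more cell material close to the gold, though this isn't proven. PEI's positive charge may attract cells, or the coat may instead improve wetting, but the cause isn't established.

1. Coat each well, including cell-free blanks, with 50 µL of 100 µg/mL PEI for two hours at 37°C. The signal saturates and is most consistent at this concentration, and going up to 1,000 µg/mL adds no signal.
2. Wash twice with sterile water, since free PEI is toxic to cells.
3. Seed 20,000 cells in 100 µL per well. Whether higher densities do better isn't established.
4. Read the signal every 15 minutes and image hourly for 72 hours. Subtracting the mean red-channel intensity of each image's cell-free regions works for tracking the cells.
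5. Expect a plateau at about 72 hours, and confirm coverage in the images. Coverage alone does not prove that tight junctions have formed.

Start with this recipe in similar systems, but don't assume that the advantage extends to other cell types, sensors, PEI forms or much longer cultures, or that PEI beats other doses of the alternative coatings. PEI's effect on treatment responses isn't established, so include uncoated or collagen-coated wells when comparing treatments. Use a matrix coating when matrix-specific adhesion is itself the subject.

Results differ between labs, so check the benefit and its size on your own cells and plates. On your first plate, run PEI beside bare gold and your usual coating at 10,000 and 20,000 cells per well in triplicate, comparing blank-corrected signal, coverage and viability over 48 hours. Keep PEI as your default coating if it raises both signal and coverage with healthy cells.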